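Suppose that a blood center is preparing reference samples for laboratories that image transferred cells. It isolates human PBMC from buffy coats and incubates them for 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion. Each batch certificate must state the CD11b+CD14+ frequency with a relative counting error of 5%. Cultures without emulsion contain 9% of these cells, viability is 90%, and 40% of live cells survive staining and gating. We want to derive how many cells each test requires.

Counts of uncommon events are approximately Poisson, so a count of M has a relative error of 1/√M. A 5% error requires M = 400.

To be counted, a monocyte must both leave the flask and display enough CD14 to enter the gate. Let b be the frequency measured in unlabeled cells cultured and harvested identically. The familiar formula for live events, N = M / b, gives about 4,400 and assumes that labeling alters neither condition.

However, labeled monocytes may cling even to scraped ultra-low-attachment plastic, and they may internalize CD14. Neither mechanism is confirmed, but neither requires cell death, so viability can stay unchanged. Write the labeled frequency as b × r, where r is the labeled-to-unlabeled ratio.

This ratio dominates the calculation, since it can be as small as roughly 0.06–0.12. A 9% baseline then becomes about 0.5–1.1%, beyond the reach of a two- to fourfold margin. Taking a cautious r = 0.05 gives:

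N = M / (b × r) = 400 / (0.09 × 0.05) ≈ 89,000 live events.

Only viable cells that survive processing contribute, so the number to stain is 89,000 / (0.90 × 0.40), or about 250,000. Because precision depends on M, acquisition should stop on 400 monocytes.

Support for this value of r is slim. Measure it in paired cultures from several donors, with any shipping delay included, and adopt a value a little below the minimum. It does not extend to lymphocytes or other CD11b+ gates, and purified monocytes, shorter incubations or different labels need separate pilots.

The two conditions for being counted also tell us how to check recovery. Compare absolute monocyte yields, inspect the flasks and stain a further cold EDTA rinse to detect adherence. Use CD64 with HLA-DR to detect cells that are present but CD14-dim. No harvesting remedy has been validated, and increasing N cannot make the recovered monocytes representative of any left behind.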